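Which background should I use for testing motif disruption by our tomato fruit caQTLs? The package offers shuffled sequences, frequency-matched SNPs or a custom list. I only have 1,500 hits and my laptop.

Use a custom list of SNPs that you tested in the same fruit ATAC peaks but that showed no association. That asks whether caQTL variants disrupt motifs more often than other variants in open chromatin. Shuffled sequences lose the real sequence context, and frequency matching alone draws heavily on tomato's repetitive, closed regions, so both can give misleading enrichment.

Start with one variant per peak, ideally the best fine-mapped one or otherwise the strongest inside the peak. For each, draw about ten controls matched on minor allele frequency (within 0.05), local GC content, distance to the summit and TSS, and peak accessibility, which affects your power to detect a QTL. Exclude controls linked to a hit, say at r² above 0.2. If matches run short, drop to five controls or widen the bins.

Score both alleles with about 30 bases on either side, using JASPAR plant motifs and identical settings for both sets. A reasonable start is a match at p below 0.0001 for at least one allele, plus a fixed minimum score change. Compare the disrupted fractions with Fisher's exact test and apply Benjamini-Hochberg correction. Group similar motifs into families, since individual counts will be thin. Roughly 16,500 variants is manageable on a laptop, provided you skip slow per-variant p-value simulations.

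Pooling all fruit peaks can dilute a factor that acts in just one cell type. If you find only broadly acting factors, and single-cell ATAC data exist for the same tissue and stage, even from other lines, repeat the test with both hits and controls restricted to each cell type's open regions. Correct across all motif and cell type combinations. Check the counts first, since 1,500 hits may be too few to split.

In tomato, watch for wild introgressions, where long linked blocks can contribute many hits. Plot your hits along the chromosomes and check that the top motifs survive dropping the densest blocks.

If you can't build the custom list, use frequency-matched SNPs restricted to peaks, and keep shuffling for a quick check of which motifs are present. Whichever you use, also test whether the stronger motif allele tends to be the more open one. A binomial test against 50% needs no background and is often the most persuasive result.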